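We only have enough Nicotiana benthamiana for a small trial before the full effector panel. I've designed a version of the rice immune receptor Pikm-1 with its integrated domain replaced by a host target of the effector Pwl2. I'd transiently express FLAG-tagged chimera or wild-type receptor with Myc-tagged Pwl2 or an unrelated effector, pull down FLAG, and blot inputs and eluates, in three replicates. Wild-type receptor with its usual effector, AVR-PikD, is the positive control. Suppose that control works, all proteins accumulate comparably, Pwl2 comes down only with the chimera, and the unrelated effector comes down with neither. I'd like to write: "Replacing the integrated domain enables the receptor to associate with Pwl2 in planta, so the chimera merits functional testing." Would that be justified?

Your claim rests on Pwl2 coming down with the chimera and not with wild-type Pikm-1, so the first thing to consider is whether the wild-type receptor had a fair chance. Poor expression would undermine that negative, but the proteins accumulate comparably. An inaccessible FLAG tag or a receptor unable to bind anything would too, but recovering AVR-PikD shows that the wild type can be captured and can hold a partner through your washes.

The swap might instead make the chimera sticky, for example by partly misfolding it. However, it fails to recover a comparably expressed, unrelated Myc-tagged effector, which argues against both general stickiness and binding through the tag. If Pwl2 itself stuck to the beads or to the shared parts of the receptor, it should also appear with wild-type Pikm-1, and it doesn't.

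A plant protein could bridge the two, particularly as the new domain is a host target with partners of its own. That would matter for a claim of direct binding, but "associate" allows for it. Proteins can also meet after lysis, as in any co-immunoprecipitation. In this context, though, "in planta" is understood to describe proteins co-expressed in and recovered from plant tissue, and that residual possibility wouldn't alter the case for testing the chimera.

Then there is the gap between association and immunity. The chimera might hold Pwl2 without signalling, or be autoactive with its helper Pikm-2. Could cell death distort this trial? Pik signalling needs that helper, which isn't among the constructs you describe, and comparable inputs argue against selective protein loss. Whether the receptor signals properly is exactly what the functional testing would establish, and your sentence doesn't prejudge it.

Finally, three consistent replicates are reasonable for a qualitative result. One unrelated effector couldn't establish specificity across the whole panel, but you aren't claiming that, so I see no reason to spend scarce plants on more controls.

Yes, with those results your sentence would be justified. Run the trial as planned and use the wording you have.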